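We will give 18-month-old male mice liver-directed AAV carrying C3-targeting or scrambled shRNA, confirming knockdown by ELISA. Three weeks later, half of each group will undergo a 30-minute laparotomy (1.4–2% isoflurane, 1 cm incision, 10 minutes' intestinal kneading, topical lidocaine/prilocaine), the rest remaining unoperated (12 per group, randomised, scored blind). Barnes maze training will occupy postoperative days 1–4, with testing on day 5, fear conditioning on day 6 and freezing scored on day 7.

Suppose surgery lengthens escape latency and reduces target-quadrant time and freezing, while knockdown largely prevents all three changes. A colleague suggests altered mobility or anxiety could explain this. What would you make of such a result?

The colleague's suggestion can be tested by asking which way each measure would move. An aged mouse recovering from laparotomy may walk slowly because of pain or sickness, and lowering C3 could ease that. Slower walking could readily lengthen escape latency, particularly during days 1–4. It explains reduced target-quadrant time less well, because a slow mouse that remembers the location should still favour it, unless it barely leaves the centre. Most importantly, reduced movement tends to increase scored freezing, whereas freezing falls here. Hyperactivity could lower freezing, but is an unlikely response to abdominal surgery and would not naturally explain slower escape.

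Anxiety has a similar difficulty. Greater anxiety could disrupt maze searching, but would usually increase freezing. Reduced anxiety could lower both freezing and the motivation to escape, so it is the more coherent alternative. However, surgery would have to make the mice substantially less fearful for a week, and knockdown would have to reverse that. This is possible but runs against the expected effects of injury and inflammation.

A weaker response to the shock could also reduce conditioning. Yet isoflurane and topical anaesthetic should be long gone by day 6, and altered shock sensitivity would not explain the maze deficit. Speed, errors before reaching the target, pre-shock freezing and shock reactions can all be taken from the session recordings to check these alternatives.

The likeliest reading is that surgery impairs learning and memory, and that liver-directed C3 knockdown largely protects against this, assuming the surgery-by-knockdown interaction holds and the unoperated groups perform similarly. Mobility or anxiety might contribute to latency, but neither is a good explanation of all three results. The finding supports a role for liver-derived C3, without showing whether it acts in the brain or through peripheral inflammation.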